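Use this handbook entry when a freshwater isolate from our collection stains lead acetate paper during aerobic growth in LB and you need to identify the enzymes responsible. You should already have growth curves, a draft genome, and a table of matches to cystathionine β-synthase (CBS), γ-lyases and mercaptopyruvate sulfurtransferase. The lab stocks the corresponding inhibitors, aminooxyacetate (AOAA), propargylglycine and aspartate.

The customary expectation is that each inhibitor either lowers H₂S or does nothing, which overlooks enzymes that remove sulfide.

1. Read the annotated reaction of every match. Apparent CBS homologs are often CysK or CysM, which spend sulfide on making cysteine.
2. If these accompany a separate producer, predict that AOAA will raise H₂S, even at a low dose in LB. It attacks the pyridoxal phosphate they require. With a true CBS, release may fall.
3. Test 50 μM AOAA, 7.5 mM propargylglycine and 3 mM aspartate separately, with untreated cultures as the baseline.
4. Hang 2% lead acetate strips for about 20 hours. Keep controls pale, because saturated paper hides increases.
5. Quantify with methylene blue and divide by cell density, since inhibitors can alter growth.
6. Titrate active compounds, because more AOAA may also inhibit γ-lyases.
7. Delete and complement cysK. A rise with both drug and deletion indicates a sink.
8. Confirm that AOAA adds little in the mutant. The prediction rests on Shewanella oneidensis alone, where CysK inhibition is inferred.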